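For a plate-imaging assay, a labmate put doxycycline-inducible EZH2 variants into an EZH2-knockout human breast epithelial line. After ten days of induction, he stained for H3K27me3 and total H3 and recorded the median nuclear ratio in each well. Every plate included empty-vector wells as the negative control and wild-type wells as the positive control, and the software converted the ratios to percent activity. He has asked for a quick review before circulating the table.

The main change I recommend is to replace the software's negative control with cells expressing catalytically dead EZH2.

Cells without EZH2 can build up EZH1, which plausibly uses the free PRC2 subunits to maintain some H3K27me3. Restoring EZH2 brings EZH1 down even when the restored protein cannot catalyze anything. His empty-vector wells may thus be brighter than wells holding a truly inactive variant. Dividing by total H3 cannot correct this, because the extra methylation is real.

Weak variants suffer most. Suppose empty vector lay a tenth of the way from dead to wild type. A variant with 10% activity would then read as zero, and an inactive one would read about −11%, which could be mistaken for a special dominant-negative effect.

He should repeat the assay as follows.

1. Put an active-site mutant such as Y731F into the same inducible vector, checking the isoform numbering.
2. Include dead, wild-type, empty-vector and control-guide wells on every variant plate.
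3. Induce all arms equally, and use a linked fluorescent marker to select nuclei with matched, near-endogenous expression.
4. In parallel cultures, verify each construct by western blot and co-immunoprecipitation, the dead one included. Check that EZH1 is comparable among rescues, and blot it in the controls too.
5. Confirm that wild-type wells resemble control-guide wells.
6. Using the median ratio R, calculate 100 × (R_variant − R_dead)/(R_WT − R_dead) for each plate, then summarize across independent experiments.
7. List empty vector as its own row in the table.

Unstable or non-assembling variants should be flagged and compared with empty vector, since their signal may come from EZH1 that stayed high.

Support for the EZH1 explanation is only correlative, and the gap may differ or be absent in his line. The empty-vector row will tell him. If it sits at zero, his existing percentages can stand.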